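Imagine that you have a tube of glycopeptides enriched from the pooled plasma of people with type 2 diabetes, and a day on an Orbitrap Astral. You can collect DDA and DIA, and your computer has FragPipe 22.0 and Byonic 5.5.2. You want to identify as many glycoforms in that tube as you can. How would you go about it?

You might reach for FragPipe's default glyco-N-DIA library. But building it throws away nearly half your glycopeptide identifications, and you cannot match an entry that isn't there. Perhaps the export accepts only glycans listed in UniMod, though that idea is untested. Searching the DIA directly in Byonic gives you about twice the library's matches, and four times what DIA-Umpire with MSFragger gives. So when coverage is your goal, acquire 3 Th windows, let Byonic compute up to two precursors per scan from MS1, and search those spectra themselves.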